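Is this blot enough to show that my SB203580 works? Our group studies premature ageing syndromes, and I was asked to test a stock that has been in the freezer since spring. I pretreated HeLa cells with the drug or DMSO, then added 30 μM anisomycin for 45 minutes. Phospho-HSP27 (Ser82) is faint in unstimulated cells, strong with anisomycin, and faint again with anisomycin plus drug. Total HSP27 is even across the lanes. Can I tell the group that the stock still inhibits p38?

Yes, you can. Anisomycin activates p38, p38 activates MK2, and MK2 phosphorylates HSP27. Preventing that rise is a standard demonstration of inhibitor activity.

This readout causes trouble when Ser82 stays phosphorylated independently of MK2, making an effective drug look useless. That appears to happen in Rothmund–Thomson fibroblasts under continuous SB203580 treatment. For such cultures, you would probe total MK2 and see whether its slower, activated band is lost.

You used a short stimulation in HeLa cells, where the induced signal runs through p38 and MK2. Your band also returned to about its resting level with the drug, so there is no persistent signal to explain and no reason to order another antibody.

Finish the analysis in the normal way. Quantify an unsaturated image, normalize phospho-HSP27 to total HSP27, and compare the two stimulated lanes, keeping the unstimulated lane as your baseline. Write down the drug concentration and pretreatment time, and tell your group that the stock blocks p38 signalling under those conditions.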